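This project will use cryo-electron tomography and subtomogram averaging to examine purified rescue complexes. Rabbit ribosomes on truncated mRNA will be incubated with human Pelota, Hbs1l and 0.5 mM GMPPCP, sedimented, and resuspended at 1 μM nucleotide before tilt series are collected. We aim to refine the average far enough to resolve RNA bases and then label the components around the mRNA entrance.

The customary first move would be to dock yeast Hbs1's N-terminal domain at the entrance. However, this preparation can yield GMPPCP-like latch density despite dilution, if only on anecdotal evidence, and tomography images the same particles.

We will first list all reagents at their maximum concentrations, account for Pelota's channel loop, and try GMPPCP in any compact remainder. Features too blurred to judge will stay unlabeled. If the nucleotide fits, we will present it as a probable reconstitution artifact, specifying 0.5 mM at assembly and assigning it no biological role.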